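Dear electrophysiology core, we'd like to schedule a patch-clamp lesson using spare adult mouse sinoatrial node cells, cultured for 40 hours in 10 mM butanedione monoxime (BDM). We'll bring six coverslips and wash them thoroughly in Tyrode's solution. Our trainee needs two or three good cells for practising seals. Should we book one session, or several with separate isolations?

Residual BDM can affect ion channels, but your wash addresses that.

Choosing the best survivors does distort things when they are taken to represent the original population. Cultures in BDM can shorten and round up overall while a few cells stay convincing. A population study would be a reason to try 20 µM (S)-nitro-blebbistatin, which can conserve length and spindle fraction, and to check whole fields yourself, as labs report differing outcomes.

Your lesson makes no claim about the population, however. It needs only a few patchable cells, and BDM can supply those. Keep your medium, book one session with one isolation, and let the trainee choose the best spindles on the coverslips.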